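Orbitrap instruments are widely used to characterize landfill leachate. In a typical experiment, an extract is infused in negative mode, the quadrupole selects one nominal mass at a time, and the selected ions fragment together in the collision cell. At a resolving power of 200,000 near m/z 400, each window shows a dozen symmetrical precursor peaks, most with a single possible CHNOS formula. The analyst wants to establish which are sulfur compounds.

Each peak here spans 2 mDa, enough to conceal ions containing P, Cl or F, particularly under CHOS assignments. Keeping only subformula fragments erases their traces. First, therefore, subtract every measured product mass, assigned or not, from each precursor mass in its window. Compare the differences with reference losses that include those elements, starting at ±0.2 mDa and adjusting with standards. Where losses contradicting a formula recur more often than decoys, flag the peak and reassign it with the extra elements. Such hidden ions have been inferred in few samples, so seek confirmation from isotopologues or higher resolution.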